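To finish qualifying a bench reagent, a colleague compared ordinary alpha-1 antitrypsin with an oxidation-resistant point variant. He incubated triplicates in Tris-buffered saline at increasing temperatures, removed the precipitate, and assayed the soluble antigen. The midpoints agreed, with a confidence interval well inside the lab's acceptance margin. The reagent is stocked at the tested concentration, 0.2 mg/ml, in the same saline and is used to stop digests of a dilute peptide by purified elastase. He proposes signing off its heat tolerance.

A heat-stability curve describes a protein together with the medium around it. Two proteins that behave alike in saline can therefore separate when abundant macromolecules push them towards self-association, and aggregation-prone serpins are reasonable candidates for this. Had he been asking whether the substitution destabilises antitrypsin in a liver cell, I would have requested both proteins in 30% Ficoll alongside the saline samples.

His reagent, though, goes from a dilute stock into a dilute digest. Nothing crowds it at either stage, and his incubation reproduced the stock conditions. Adding Ficoll would describe an environment that this material never enters, so it would have no bearing on the decision.

I agree with his reading and would sign it off. The record should show each curve as a percentage of its own cold control, the two fitted midpoints, and the variant-minus-wild-type difference with its interval. It should conclude that the two proteins resist heat-induced loss from solution comparably at 0.2 mg/ml in Tris-buffered saline.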